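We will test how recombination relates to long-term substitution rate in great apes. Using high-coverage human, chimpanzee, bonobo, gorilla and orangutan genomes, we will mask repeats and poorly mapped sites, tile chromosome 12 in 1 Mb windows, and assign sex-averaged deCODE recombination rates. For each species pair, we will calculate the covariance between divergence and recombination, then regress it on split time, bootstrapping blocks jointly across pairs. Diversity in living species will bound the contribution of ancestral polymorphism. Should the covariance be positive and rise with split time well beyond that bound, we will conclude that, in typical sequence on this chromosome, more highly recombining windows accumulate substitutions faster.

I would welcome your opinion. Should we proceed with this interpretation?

Divergence between two species combines variation inherited from their common ancestor with substitutions accumulated since the split. Linked selection makes the first component covary with recombination, but that contribution should not grow steadily with split time, so the regression is a sensible way to separate them. Ancestral populations may have been more diverse than living ones, although requiring a result well beyond the bound gives some protection.

Changes in recombination are a limited concern. Hotspots move quickly, but megabase rates are much better conserved, and the chromosome 12 inversions in African apes would more probably weaken the association than create it. Saturation is slight at these distances, and the joint bootstrap respects shared branches. Biased gene conversion and CpG mutability could contribute, but they produce real substitutions, and the conclusion does not claim that recombination causes mutations.

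The difficulty lies in extending the result to typical sequence. Covariance averages products of deviations from the mean, so a few windows that are extreme in both variables can supply most of it. Chromosome 12 provides only about 133 windows, and those near its ends tend to combine high recombination with elevated substitution rates. Their excess divergence would accumulate with time, giving a positive, rising covariance above the polymorphism bound even if the interior showed no relationship. Masking repeats leaves the unique sequence in these regions, and the bootstrap could still look convincing because most resamples would include some terminal blocks.

Proceed with one added check: repeat the analysis after excluding roughly 10 Mb from each end, fixing that cutoff beforehand and recalculating the bound. If the covariance still rises clearly with split time, the proposed interpretation is reasonably secure. If it collapses, report an association driven by the chromosome ends, with typical sequence unresolved. The ends are quite likely to contribute disproportionately, although whether they explain the whole signal is uncertain.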